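Replacing a serine with alanine is meant to reveal what its phosphorylation does. At one site in phospholipase D1, though, it reportedly abolishes even resting activity, for unknown reasons. A dead enzyme cannot respond, so phosphorylation gets too much credit.

Immunologists identify antibodies against a gap in HIV's sugar coat by filling the gap. But one such mutation also blocks antibodies against a neighbouring site, inflating the count. In each case, two losses are scored as one.

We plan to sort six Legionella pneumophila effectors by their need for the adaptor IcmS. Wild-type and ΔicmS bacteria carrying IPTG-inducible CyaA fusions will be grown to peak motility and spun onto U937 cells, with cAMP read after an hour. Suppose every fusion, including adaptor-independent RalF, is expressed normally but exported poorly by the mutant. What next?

One alteration again carries the argument, and whatever else it breaks will swell the apparent requirement. RalF export, like resting enzyme activity, should have survived. Here the second casualty is known: as ΔicmS cells enter stationary phase, they destroy DotL, the exporter's coupling protein. Motile cultures could thus make all six effectors look dependent, however well matched.

Those other cases call for different mutations, but we need only different timing, because the exporter already works during growth. Add IPTG in early exponential phase, induce for about 2.5 hours, and collect in late exponential phase, while a blot still shows wild-type DotL levels. Sort the six only once both strains export RalF about equally.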